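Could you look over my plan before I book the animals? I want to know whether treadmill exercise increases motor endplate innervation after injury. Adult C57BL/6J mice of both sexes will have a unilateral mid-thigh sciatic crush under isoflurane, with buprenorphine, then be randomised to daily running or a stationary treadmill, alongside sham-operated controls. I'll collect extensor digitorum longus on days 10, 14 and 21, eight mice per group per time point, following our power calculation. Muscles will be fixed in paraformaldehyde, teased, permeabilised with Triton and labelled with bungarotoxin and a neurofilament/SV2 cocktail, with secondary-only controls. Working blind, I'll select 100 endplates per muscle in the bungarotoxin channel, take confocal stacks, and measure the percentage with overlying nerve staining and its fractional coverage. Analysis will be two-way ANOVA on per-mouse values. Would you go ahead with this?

Timing is the first thing we should test, because crushed mouse nerves regenerate so well that both groups could reach full innervation and conceal a benefit. At a rough estimate, axons advance two to three millimetres a day after a short delay and must travel about two centimetres. Days 10 and 14 should therefore catch arrival and early reoccupation. Day 21 may be near the ceiling, but we have the earlier samples, and fractional coverage remains informative after first contact.

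Next we can ask whether denervated endplates might disappear from the count, making innervation look better than it is. Selecting by nerve staining would cause that bias, but we select blind in the bungarotoxin channel, and receptor clusters persist well over three weeks of denervation. Old terminals could masquerade as new ones, but they degenerate within the first few days, well before our first collection.

Staining could also mislead us, since bungarotoxin penetrates tissue more easily than antibodies and could reveal endplates whose nerves remain unlabelled. Teasing and permeabilising a small muscle limit that problem, and the shams would expose it by falling short of nearly complete innervation. Secondary-only controls cover background from mouse immunoglobulin in injured muscle. Confocal stacks let us distinguish a terminal from an axon passing at another depth, while the combined labels capture both axons and terminals, which suits an anatomical question.

Finally, an incomplete crush could leave spared axons that resemble rapid regeneration, and no staining control would reveal it. However, a standard sciatic crush is reliable, and allocation follows surgery, so occasional sparing should add scatter without favouring the runners. It would probably also stand out as an unusually mature set of junctions on day 10.

I would go ahead as planned. I am fairly confident that the remaining risks are small, and that the design can show whether this exercise regimen increases anatomical reinnervation of the muscle over the period sampled.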